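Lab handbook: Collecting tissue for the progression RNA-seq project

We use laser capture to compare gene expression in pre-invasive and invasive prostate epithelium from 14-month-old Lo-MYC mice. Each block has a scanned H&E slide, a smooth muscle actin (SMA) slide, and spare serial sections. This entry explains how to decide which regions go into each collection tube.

1. Stain a neighboring section for keratin 5 or p63. Cribriform lesions often shed almost all their muscle while still in situ, so capturing by SMA would contaminate the invasive pool.
2. Put only infiltrating glands with no basal cells in the carcinoma tube. Check a second level, because surviving basal cells are easily missed.
3. Collect stromal buds that retain basal cells separately, since their status is uncertain.
4. Search cribriform edges even where nuclei look mild, because microinvasion starts there and is less atypical than prostatic intraepithelial neoplasia.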